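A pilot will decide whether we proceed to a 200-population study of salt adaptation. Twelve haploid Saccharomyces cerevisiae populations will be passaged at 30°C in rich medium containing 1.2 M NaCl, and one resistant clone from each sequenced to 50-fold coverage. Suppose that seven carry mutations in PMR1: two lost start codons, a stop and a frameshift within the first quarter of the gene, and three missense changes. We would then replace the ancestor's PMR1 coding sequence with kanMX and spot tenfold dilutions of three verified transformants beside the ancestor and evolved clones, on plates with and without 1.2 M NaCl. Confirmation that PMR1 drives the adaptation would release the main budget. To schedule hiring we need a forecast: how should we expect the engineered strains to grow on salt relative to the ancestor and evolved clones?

Seven hits in twelve populations make PMR1 a very likely target of selection, provided they arose independently. The obvious forecast is that these mutations destroy the protein and a deletion will reproduce the resistance. There is a plausible mechanism, since reduced activity of this Golgi calcium and manganese pump raises cytosolic calcium, which can stimulate sodium export through calcineurin.

However, the evolved alleles can still be transcribed. A ribosome that finds no normal start codon can scan to a later one, and an early stop or frameshift can sometimes be bypassed by downstream initiation or readthrough. The product could be a scarce or shortened pump, although a restart beyond the first membrane segments would probably be inactive. The missense proteins could also retain activity. All seven alleles thus have some possible route to residual function, whereas the kanMX replacement has none.

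The spectrum helps distinguish these readings. If any null were favored, stops and frameshifts should occur along most of this long gene and greatly outnumber start losses, which have a target of only three bases. Instead, start losses make up half of the apparent nulls, and both other lesions are early. Two early positions could easily be chance, but two start losses are much harder to explain that way. This suggests selection for reduced function, with complete loss disfavored.

That would make physiological sense. Cells with no Pmr1 have impaired glycosylation, protein sorting and wall integrity, costs that could outweigh improved sodium export at 1.2 M NaCl. The evolved clones may also carry other helpful mutations that the transformants will lack.

The forecast is that all three deletion strains will grow worse on salt than the evolved clones, probably no better than the ancestor and possibly worse, with a mild defect on plain plates. Confidence is moderate for the first comparison and lower for the second, since residual function is inferred from few alleles. A failed deletion would not exclude PMR1, so schedule hiring after an evolved start-loss allele has been reconstructed in the ancestor and tested alongside it.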